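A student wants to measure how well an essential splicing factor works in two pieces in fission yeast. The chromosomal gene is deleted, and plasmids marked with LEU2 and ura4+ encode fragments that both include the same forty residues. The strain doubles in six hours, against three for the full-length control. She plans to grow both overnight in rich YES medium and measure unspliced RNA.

**1. Does the need for both fragments keep this culture as constructed?**

No. Cells need only the protein's function. Recombination through the common segment could recreate the intact gene and free them from one plasmid. Those cells would splice normally, so she would underestimate the defect.

**2. How quickly could such cells spread?**

Their ratio to the original cells multiplies by 2^[t(1/Tr − 1/Ts)], where t is elapsed time and Tr and Ts are the revertant and split-strain doubling times. With three and six hours, that is sixteenfold per day, compounding through successive cultures.

**3. What should she do instead?**

She should use minimal medium lacking leucine and uracil for every plate, starter and final culture, including those of a control carrying both markers. This should remove recombinants that shed a marker. Some could keep both, and the approach rests on a limited observation in budding yeast. She should therefore immunoblot each log-phase harvest for both fragments beside the control, discarding any with full-length protein.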